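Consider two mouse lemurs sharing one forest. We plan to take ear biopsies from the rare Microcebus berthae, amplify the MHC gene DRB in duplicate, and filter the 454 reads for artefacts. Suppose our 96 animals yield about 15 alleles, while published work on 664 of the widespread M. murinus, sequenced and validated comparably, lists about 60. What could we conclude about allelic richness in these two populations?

An allele's first hurdle is to be carried by a captured animal. Treating DRB as one locus, it has 192 chances in M. berthae and 1,328 in M. murinus. At a frequency of 2%, it enters the smaller sample about 98% of the time, but at 0.2% it does so only about a third of the time, against over 90% in the larger sample. Unequal sampling therefore inflates the gap.

To explain the gap entirely, however, 96 M. murinus would have to yield only 15 alleles, requiring about 45 of the 60 to be so rare that almost all were missed. Even if 50 occurred only once each, about seven of those would still be caught. A rough neutral calculation predicts around 35 alleles in 96 animals, and balancing selection, which tends to even out MHC frequencies, would raise that figure.

Once in the biopsy, the allele keeps its sequence through preservation and extraction, whatever stress the animal experienced. It must then bind primers and survive read filtering. A primer mismatch could hide it in both duplicates, but closing the remaining gap would require losing more than half the M. berthae alleles. That is unlikely in close relatives typed comparably, and would probably leave a conspicuous excess of homozygotes.

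The supported conclusion is that this M. berthae population has lower DRB allelic richness, probably by roughly twofold to threefold at equal sampling. Rarefying the M. murinus data to 96 animals would give the figure to report. The counts alone do not establish the cause or any fitness cost.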